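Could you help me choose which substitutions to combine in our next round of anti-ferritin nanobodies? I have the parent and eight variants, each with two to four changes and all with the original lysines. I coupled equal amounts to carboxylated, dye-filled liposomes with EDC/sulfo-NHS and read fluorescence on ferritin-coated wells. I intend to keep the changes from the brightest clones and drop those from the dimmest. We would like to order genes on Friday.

Hold the order, because this ranking could make you discard good substitutions. Even with lysines unchanged, a few substitutions can alter the outcome of EDC coupling, probably by changing how much protein attaches and which way it faces. A dim clone may bind ferritin perfectly well.

Rebuild the ranking with every nanobody held at the same point.

1. Add an identical Avi-tag to all nine proteins at the terminus away from the binding loops, normally the C-terminus.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove free biotin thoroughly.
3. Boil and cool a gel sample, add threefold excess neutravidin, and look for a nearly complete shift on SDS-PAGE.
4. Couple neutravidin to one liposome batch, purify it, and preincubate a portion with each nanobody.
5. Titrate from about 1–4 nM protein at 1 µM total lipid. Too much protein can reduce the signal, so compare equal molar loadings at or below the peak.
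6. Run each clone on blocker-only wells so that you do not select for stickiness.

Choose substitutions from clones with strong specific binding in this format. Liposomes report avidity, so measure the finalists' affinities by SPR or BLI with uncoupled protein, and retest the combinations once you have made them.

If retagging is impossible, try two to five equivalents of NHS-biotin. That labeling is still random, signals are weak, and a large excess can destroy binding, so confirm any differences with uncoupled protein.

The evidence for this artifact is narrow, and its frequency is unknown. To examine your existing conjugates, compare size and zeta potential before and after coupling, measure bound protein, and test polyclonal antibody capture. Poor capture suggests low loading, while good capture leaves both misorientation and real loss possible. Reject no substitution on the present readings alone.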